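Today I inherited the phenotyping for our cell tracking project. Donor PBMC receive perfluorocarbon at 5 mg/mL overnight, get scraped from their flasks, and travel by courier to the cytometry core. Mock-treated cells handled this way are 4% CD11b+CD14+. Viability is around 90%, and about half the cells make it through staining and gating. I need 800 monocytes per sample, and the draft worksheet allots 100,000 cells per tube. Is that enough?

I should stain about 900,000 labeled cells per tube and make monocyte recovery its own quality check. The worksheet allows roughly a twofold margin, but overnight perfluorocarbon exposure can leave only about a tenth of the usual monocyte frequency, or less. My 4% could become 0.2–0.5%.

For planning, I will take 5% of the mock value. That means 800 / (0.04 × 0.05) = 400,000 live events. Dividing by 0.9 for viability and 0.5 for processing gives about 890,000 cells. I will ask the core to stop on 800 monocytes.

Neither scraping nor a healthy viability reading lets me skip this. Monocytes might stay on the plastic or internalize CD14, although neither explanation is proven. I will compare absolute yields, stain a cold EDTA rinse of the flasks, and add CD64 with HLA-DR.

The planning factor has thin support, so I will first send paired cultures from several donors with the same courier. My final factor will sit just below the lowest labeled-to-mock ratio.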